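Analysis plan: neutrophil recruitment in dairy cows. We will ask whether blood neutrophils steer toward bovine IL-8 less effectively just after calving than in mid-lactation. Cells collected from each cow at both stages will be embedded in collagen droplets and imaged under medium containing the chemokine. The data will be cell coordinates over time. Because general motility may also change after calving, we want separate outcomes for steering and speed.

Every sample will supply medium-only, gel-only, both-compartment, and no-IL-8 droplets. Pilot recordings will set a single analysis window, and frame spacing will be constant. With r as distance from the droplet center, radial velocity will be mean Δr/Δt, and speed will be mean step length/Δt.

The steering outcome will be medium-only minus no-IL-8 radial velocity. We will verify that the latter is approximately zero and that gel-only velocity is negative. The speed outcome will be both-compartment minus no-IL-8 speed. Stages will be compared within animals, with confidence intervals across cows.

Both-compartment droplets will not define zero steering. Retention of IL-8 by collagen could leave them with a shallow outward gradient, and deducting the resulting movement could make weakly responsive cells appear unable to steer. Support for this concern is modest and the mechanism is hypothetical, so we will tabulate their radial velocity at each stage and apply no fixed correction. If it is positive, any contrast against it will be labeled conservative, and a null contrast will not be interpreted as absent chemotaxis.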